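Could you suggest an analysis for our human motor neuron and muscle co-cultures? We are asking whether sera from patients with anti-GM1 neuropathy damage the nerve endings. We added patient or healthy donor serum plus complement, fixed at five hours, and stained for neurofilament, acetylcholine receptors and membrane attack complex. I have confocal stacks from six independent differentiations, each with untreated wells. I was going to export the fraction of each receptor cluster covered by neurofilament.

Keep coverage as a secondary measure, and make your endpoint the percentage of endings with unbroken branches. A few hours after complement attack, an ending can be reduced to a trail of stained specks that covers much the same area as before. A damaging serum would then look harmless.

1. Examine known injured wells beside untreated ones, and write down your criteria. Support for this approach is limited to mouse tissue, and cultured neurites can be irregular anyway, so establish what healthy looks like in your system.
2. Have someone disguise the filenames. Using only the receptor channel, mark at least 100 clusters per condition in each differentiation.
3. Reveal the neurofilament and record continuous, fragmented or absent, confirming breaks in neighbouring slices. Bright specks are still fragmented.
4. Calculate 100 × continuous / all clusters scored, using differentiations as replicates.
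5. Show all three proportions against the untreated wells, since some clusters will never have been innervated.

Finally, get a second blinded reading, and see whether the damage accompanies membrane attack complex staining.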